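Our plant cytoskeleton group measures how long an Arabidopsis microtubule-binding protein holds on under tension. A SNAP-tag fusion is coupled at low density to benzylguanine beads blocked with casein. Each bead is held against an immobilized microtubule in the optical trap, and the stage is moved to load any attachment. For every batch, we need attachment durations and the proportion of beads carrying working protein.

1. Make a parallel batch without benzylguanine, then block, incubate with the complete fusion, wash and assay it identically. Such beads can attach once, probably through protein adsorbed to the casein that tension then removes. Beads given no protein, or SNAP-tag alone, cannot show this.

2. Score a bead as active only after two separate loaded attachments. Accepting every bead that sticks overstates activity.

3. List once-only beads separately and keep them in the denominator, but leave out their durations. These may be too short, because anchor failure adds to the rupture rate.

4. Maintain microtubule contact for about 6/k, where k is the event rate on repeating beads. This misses under 2% of real molecules.

5. If ligand-free beads pass, wash more thoroughly or demand more attachments. The rule comes from qualitative controls on one actin-binding protein, so this batch is your evidence that it works here.

6. Dilute to about one active bead in ten, and use durations only from beads that always release in one step over tens of events. Stepwise release suggests several molecules.

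Do not require repeats if pulling permanently alters the protein or rebinding is too slow to see.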